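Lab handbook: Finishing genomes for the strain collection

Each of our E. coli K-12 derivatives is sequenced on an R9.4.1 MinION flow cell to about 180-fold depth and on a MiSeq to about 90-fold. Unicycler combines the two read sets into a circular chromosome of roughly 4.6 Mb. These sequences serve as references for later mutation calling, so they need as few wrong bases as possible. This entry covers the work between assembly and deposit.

Unicycler builds contigs from short reads and bridges repeats with long ones. Its leftover errors probably persist where short reads map ambiguously, so Illumina polishing alone tends to leave several dozen.

1. Confirm that Illumina coverage is deep and even, because step 4 depends on it.
2. Run medaka once with the nanopore reads and the model matching the basecaller, however accurate the assembly looks. This is the step people skip, but long reads can repair sites that short reads cannot.
3. Keep going when accuracy drops. Expect errors to climb from tens to thousands, mostly as easily corrected homopolymer indels. Never deposit this intermediate.
4. Run four rounds of NextPolish on medaka's output with the Illumina reads. This clears the new indels and typically leaves a handful of errors. Do not substitute Pilon or ntEdit, which can leave you worse off than skipping medaka.
5. Also finish a copy without medaka, and inspect disagreements using both read sets. Support for this order comes from a narrow range of genomes, so verify it on ours.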